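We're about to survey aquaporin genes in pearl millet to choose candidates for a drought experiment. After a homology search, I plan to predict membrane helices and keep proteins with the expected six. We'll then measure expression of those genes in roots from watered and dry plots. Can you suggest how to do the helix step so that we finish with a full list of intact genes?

The usual choice is the predictor with the best general benchmark score, but that score can mask frequent miscounts within a family, and your filter would then discard intact genes. Such miscounts occur in human GPCRs, though labs differ over which tools do well. Whether millet aquaporins are affected needs checking in your hands.

Use curated annotation where available and CCTOP, a consensus that incorporates experimental evidence, for the rest.

To qualify a single tool, gather about 50 full-length plant aquaporins with well-supported counts, spanning the PIP, TIP, NIP and SIP groups. Run three or four predictors exactly as you would for millet. A tool that gets about nine in ten or more right, without a weak group, can do your counting. If none does, look through a few failures for settings, trimming or parsing mistakes, and return to CCTOP if the errors continue.

Aquaporins also have two half-helices that a program may call as crossings. Keep candidates with unexpected counts on your list until you have inspected their alignments.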